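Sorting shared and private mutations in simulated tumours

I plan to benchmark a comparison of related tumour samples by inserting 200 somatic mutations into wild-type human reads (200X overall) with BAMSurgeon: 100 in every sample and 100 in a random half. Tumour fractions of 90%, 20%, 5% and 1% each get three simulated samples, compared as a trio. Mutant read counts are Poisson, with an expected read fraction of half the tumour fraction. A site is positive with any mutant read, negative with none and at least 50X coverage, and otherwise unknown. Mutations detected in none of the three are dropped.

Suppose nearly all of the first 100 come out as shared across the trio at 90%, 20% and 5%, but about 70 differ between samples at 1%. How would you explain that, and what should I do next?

At 1% tumour fraction, 200X gives an average of one mutant read per site, so a mutation that is present yields none about 37% of the time. Your 50X rule calls those misses negative. Of 100 truly shared mutations, roughly 25 should appear in all three samples, 5 be dropped and 70 look discordant, matching your result. At 5%, five reads are expected and misses fall below 1%.

The differences are therefore false negatives from sampling. Replace the fixed cutoff with one based on tumour fraction: a 1% miss rate needs about 920X at 1% tumour. Reclassify zero-read sites below that depth as unknown, and simulate deeper coverage to resolve them.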